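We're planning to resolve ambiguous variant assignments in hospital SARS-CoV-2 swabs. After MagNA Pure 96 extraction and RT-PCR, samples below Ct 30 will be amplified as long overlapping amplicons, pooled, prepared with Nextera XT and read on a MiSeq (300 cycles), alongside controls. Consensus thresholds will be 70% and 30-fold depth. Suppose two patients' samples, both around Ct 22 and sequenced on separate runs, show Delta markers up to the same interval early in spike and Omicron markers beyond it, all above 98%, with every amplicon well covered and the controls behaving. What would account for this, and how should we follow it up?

Tiled sequencing amplifies each region separately, and Nextera fragments the products, so the consensus reports the dominant base at each position without physically linking distant markers. Read frequencies are still informative. A mixed infection or contaminated sample normally shows both alleles at many lineage-defining sites, whereas a single genome gives nearly pure calls throughout.

Could separate Delta and Omicron molecules have been stitched together here? Every amplicon before the switch would have to favour Delta almost completely, and every one after it Omicron, in both patients. Primer bias would instead give a patchwork, with mixed sites and disagreeing overlaps. At Ct 22, template is plentiful enough to make random dropout implausible, while separate runs and clean controls weigh against carryover.

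The explanation is a Delta–Omicron recombinant, with a breakpoint between the last Delta marker and the first Omicron marker early in spike. The shared interval suggests that both patients carry the same recombinant lineage.

Compare the two genomes for shared private mutations, and place the segments on either side of the breakpoint separately in a phylogeny to identify the parental sublineages. Search public sequences and designated recombinants for a match. Notify infection control and your public health laboratory, look for links between the patients, review other ambiguous samples from that period, and deposit the genomes and reads. Sequencing an existing junction-spanning amplicon with long reads can document the linkage directly, but reporting need not wait for it.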